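To count the transmitter packets that a nerve releases, physiologists divide its evoked response by the average spontaneous blip, taken to be one packet. At hyperexcitable fly synapses, a blip probably often contains several, so the count comes out low. Any supposed unit that is secretly a group will look too large and hide its members.

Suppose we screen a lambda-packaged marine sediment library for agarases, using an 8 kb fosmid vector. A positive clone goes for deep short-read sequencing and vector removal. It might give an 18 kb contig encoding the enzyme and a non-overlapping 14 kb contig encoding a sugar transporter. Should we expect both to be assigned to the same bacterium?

We would be trusting the clone as the physiologist trusts the blip, with inserts in place of packets. If it holds two, we would describe a sugar utilisation locus that no bacterium possesses. Packets can be studied singly by making release rare, but ligated DNA stays joined and must be read through.

The assignments may well differ. One circle can carry two independent inserts between two complete backbones, a structure hidden when short-read assembly merges the backbones and we delete them. An ordinary 32 kb total is compatible with this, since the resulting 48 kb circle packages.

1. Restreak the clone and prepare DNA from one colony.
2. Assemble long reads with vector retained, requiring each backbone to be spanned into unique sequence on both sides.
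3. Digest with an enzyme cutting once per backbone and nowhere else. Expect one fragment for a single construct or two for a double, summing to the assembled length.
4. If vector separates the contigs, classify each independently and claim no linkage.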